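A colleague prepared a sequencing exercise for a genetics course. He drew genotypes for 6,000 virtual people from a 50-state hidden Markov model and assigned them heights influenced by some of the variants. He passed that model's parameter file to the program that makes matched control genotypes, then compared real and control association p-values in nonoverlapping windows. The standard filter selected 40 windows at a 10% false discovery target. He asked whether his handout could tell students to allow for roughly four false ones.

His reading is sound. The controls are hidden Markov model knockoffs, and these deserve suspicion when the model has been fitted to real sequencing data and windows are scored by marginal p-values. A fitted model only approximates the correlations among variants. If it underreproduces them, null windows can pick up more signal from causal neighbors than their controls do, and the false discovery rate can exceed the target even for common variants.

Here, however, the genotypes came from the very model, with the very parameters, that supplies the knockoffs. There is no mismatch between the two. Swapping a null window with its knockoff leaves the joint distribution unchanged, so neither has an advantage when both are scored identically. The usual guarantee therefore holds with marginal p-values, and he has no reason to change generators.

He can go ahead with 0.10 × 40, or about four, as a rough allowance. The handout should explain that the target bounds an average over repeated datasets, so this particular list may contain more or fewer.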